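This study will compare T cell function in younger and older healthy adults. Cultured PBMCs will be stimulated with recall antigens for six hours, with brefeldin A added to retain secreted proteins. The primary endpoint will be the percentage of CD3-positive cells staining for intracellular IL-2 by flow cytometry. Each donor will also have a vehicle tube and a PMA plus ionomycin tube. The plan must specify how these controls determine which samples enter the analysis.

The positive control will remain PMA plus ionomycin. A different choice would apply to a 30-minute IκBα and phospho-p65 assay in such cultures, where 50 nM PMA suffices for essentially all T and B cells, and monocytes, lacking a robust PMA response, take 100 ng/mL ultrapure LPS. The endpoint here is IL-2, whose transcription requires calcium-dependent NFAT as well as NF-κB. Omitting ionomycin would remove that calcium signal and could make competent samples appear to have failed.

Analysts blinded to age group will gate live, single CD3-positive cells and set the IL-2 boundary using each donor's vehicle tube. The antigen response will be the percentage positive with antigen minus the percentage positive with vehicle. These corrected values will be compared between age groups, with the donor as the unit of analysis.

A minimum positive control response will be fixed before data collection, and exclusions will be reported by group. Every sample that meets this minimum with PMA plus ionomycin will enter the primary comparison.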